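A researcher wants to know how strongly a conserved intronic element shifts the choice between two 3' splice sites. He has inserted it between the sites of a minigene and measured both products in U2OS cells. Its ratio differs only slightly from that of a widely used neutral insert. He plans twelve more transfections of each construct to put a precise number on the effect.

These data vary at two levels: each sequence has its own effect, and each transfection adds noise. Let their standard deviations in distal / (distal + proximal) be s and w. The mean of k unrelated controls, each transfected n times, has variance s²/k + w²/(kn).

With one control, s² survives any amount of replication. Nor must the error center on zero. Inserts cleared only of exonic signals may retain intronic elements, which tend to suppress the proximal site here. His small difference could therefore separate two strong suppressors.

Screening reduces this bias, and increasing k reduces the variance. He should check controls and junctions for conserved intronic and exonic motifs, then use k = 6 to 9 length-matched sequences with n = 3. Controls showing both a motif and its expected shift are reported as reclassified, while unexplained outliers stay. The effect is his element's value minus the remaining mean, judged against the controls' spread and rechecked against the most suppressive one. No general value of s is established, so his panel must supply it.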